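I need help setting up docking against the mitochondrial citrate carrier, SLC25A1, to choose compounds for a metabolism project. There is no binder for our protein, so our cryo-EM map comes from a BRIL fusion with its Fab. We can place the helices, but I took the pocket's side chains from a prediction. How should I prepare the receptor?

Cryo-EM resolves a small carrier only if its alignment marker moves with it. BRIL junctions can bend, so obtain an observed pocket before docking. If your loop between helices 4 and 5 is similar in length and functionally dispensable, replace it with uncoupling protein 1's nanobody-binding loop, including supporting residues and no linkers. Adapt that nanobody's framework to bind the universal Fab NabFab, then add NabFab and its elbow-stiffening nanobody. Success across carriers is unproven, so confirm normal transport and visible pocket side chains, and exclude the graft from docking.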